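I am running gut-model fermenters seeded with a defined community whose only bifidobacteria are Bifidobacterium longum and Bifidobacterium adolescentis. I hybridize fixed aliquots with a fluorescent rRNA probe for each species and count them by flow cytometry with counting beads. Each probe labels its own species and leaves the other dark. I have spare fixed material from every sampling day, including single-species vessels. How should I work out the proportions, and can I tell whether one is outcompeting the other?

You need an independent count of all the bifidobacteria. Dividing each species by the sum of the two assumes equal sensitivity, which your controls have not shown. Cells missed by either probe would vanish from the total and inflate the other species' share.

1. Split every sample into matched aliquots for the two species probes and a Bifidobacterium genus probe. This matters most, and a spot check will not do, because losses can appear in some samples only.

2. Treat several single-species samples likewise. Each probe's relative sensitivity is its count divided by the genus count.

3. Exclude debris consistently and convert events to cells per millilitre. Call B. longum A, B. adolescentis B and the genus G.

4. Report A/G, B/G and the unassigned fraction, 1 − (A + B)/G. Run replicate genus aliquots to learn how much disagreement comes from sampling alone.

5. When A + B agrees with G within that variation, use A/(A + B). When it is clearly higher, look for cross-hybridization or a weak genus signal.

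6. When it is lower, give the B. longum share as A/G to 1 − B/G, with sampling error on top. Call a species predominant only if its lower bound is clearly above half.

7. Never allocate the unassigned cells in proportion to the labelled ones. Divide counts by the control sensitivities only if these are stable between samples and the corrected sum agrees with G. Otherwise, keep the ranges and consider a probe against a different rRNA region.

For samples lacking a genus count, report detection only. The bounds require that the genus probe detect both species equally and that no third Bifidobacterium be present. These calculations are reasoned but unvalidated, so try them on mixtures of known composition. Finally, proportions alone will not demonstrate competition, particularly without knowing when and in what order the species became established.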